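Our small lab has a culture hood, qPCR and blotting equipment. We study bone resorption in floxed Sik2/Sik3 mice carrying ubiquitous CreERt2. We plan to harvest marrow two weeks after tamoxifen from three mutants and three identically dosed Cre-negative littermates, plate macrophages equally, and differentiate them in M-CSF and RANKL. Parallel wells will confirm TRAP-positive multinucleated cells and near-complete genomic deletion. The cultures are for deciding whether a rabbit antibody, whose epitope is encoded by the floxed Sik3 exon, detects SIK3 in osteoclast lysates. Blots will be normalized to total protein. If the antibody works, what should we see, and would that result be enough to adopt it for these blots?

A working antibody should give a band near the size of full-length SIK3, roughly 150 kDa, in all three Cre-negative cultures, and that band should be absent or much weaker in all three mutants. Because the floxed exon encodes the epitope, any truncated product of the deleted allele would be invisible. A faint remnant would be compatible with a few unrecombined cells.

Protein could in principle outlast its gene, but two weeks in the animal followed by proliferation and differentiation in culture allows ample turnover and dilution. Cells that escaped recombination could overtake the culture, but deletion is being measured in parallel differentiated wells, where that would show.

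A band might also disappear because the mutants fail to make osteoclasts, since SIKs influence this lineage. Equal plating and confirmation of TRAP-positive multinucleated cells address a gross difference in cell type, while total-protein normalization accounts for loading. Both groups receive tamoxifen, and Cre activity alone is very unlikely to erase an unrelated protein of just the expected size.

The remaining concern is that Sik2 is deleted too, so a cross-reacting SIK2 band would also vanish. SIK2, however, has a predicted mass of about 105 kDa and runs below full-length SIK3 on an ordinary gel. A lower band that disappears could not be assigned to SIK3 from this experiment, but it would not compromise the full-length band. Bands that persist undiminished would be nonspecific. Three animals per genotype are sufficient for a nearly all-or-none comparison.

A clear band of the expected size in controls that is lost in the mutants would therefore leave little risk of misidentification. The experiment should proceed as planned, and that result would be enough to adopt the antibody for these osteoclast blots.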